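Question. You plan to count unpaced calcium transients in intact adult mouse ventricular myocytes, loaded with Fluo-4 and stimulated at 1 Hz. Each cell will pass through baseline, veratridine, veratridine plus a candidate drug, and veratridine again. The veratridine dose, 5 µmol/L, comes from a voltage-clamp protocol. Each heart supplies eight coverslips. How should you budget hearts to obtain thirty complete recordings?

Model answer. The budget depends on how many cells finish, and that depends on a dose chosen where its consequences were held in check. In a freely running system, a slight disturbance can accumulate over repeated cycles, so far less may suffice.

Here, a few persistently open channels probably add sodium with every beat, and sodium/calcium exchange then loads the cell with calcium. At 5 µmol/L, expect irreversible overload and hypercontracture. Extra hearts would only supply more unfinished recordings.

Schedule a pilot first. Begin near 20 nmol/L, which can trigger unpaced transients within minutes, although that figure rests on limited evidence. Lower it if cells head toward hypercontracture, and raise it slightly if they stay regular. Once extra events persist and cells survive all four periods, divide thirty by the complete recordings obtained per heart, making sure that several hearts contribute.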